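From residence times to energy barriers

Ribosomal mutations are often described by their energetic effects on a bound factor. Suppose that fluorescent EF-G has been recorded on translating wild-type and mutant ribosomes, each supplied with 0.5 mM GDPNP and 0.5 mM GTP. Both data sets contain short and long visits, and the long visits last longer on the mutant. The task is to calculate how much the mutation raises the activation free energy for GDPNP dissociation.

Inserting these lifetimes directly into a barrier equation assumes that each stall ends at the first loss of analog. However, EF-G appears to remain bound while its pocket empties and refills, escaping once it captures GTP. A mutation could thus lengthen stalls merely by favoring analog recapture.

To separate these effects, measure both ribosomes at three or more GDPNP:GTP ratios, R, holding total nucleotide fixed and including a GTP-only control. Fit each distribution with two exponentials, censoring unfinished events and leaving the slow fraction and lifetime free. Subtract the bleaching rate from each slow rate, since bleaching flattens the trend.

A lifetime that stays constant while the fraction grows suggests departure with analog aboard, and yields a barrier for that departure. A lifetime that grows with R supports exchange. In that case, fit τ = τ0(1 + aR), where a is the analog's relative capture efficiency and 1/τ0 its dissociation rate. Assuming equal prefactors, calculate ΔΔG‡ = kBT ln(τ0,mutant/τ0,wild type).

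This competition model is unvalidated, so check linearity, propagate the intercept errors, and present the energy as provisional.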